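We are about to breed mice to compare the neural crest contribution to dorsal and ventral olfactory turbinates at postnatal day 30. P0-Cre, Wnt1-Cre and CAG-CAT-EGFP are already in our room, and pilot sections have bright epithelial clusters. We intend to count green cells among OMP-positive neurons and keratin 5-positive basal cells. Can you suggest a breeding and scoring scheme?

Import ROSA26-lacZ now and pair each driver with each reporter. Your present stocks could yield zero neurons in both regions however bright the surrounding cells, because CAG-CAT-EGFP can overlook that class under either driver. P0-Cre with ROSA26-lacZ does label a portion of them, so use lacZ for neuronal scoring.

Set up validation matings at the same time. Combine each reporter with a germline deleter and calculate labelled cells over marker-positive cells at day 30, separately for each region and cell type. Wherever this falls far short of complete labelling, do not interpret a zero. Establish separately that the reporter recombines in your drivers' time window, using a stage-matched Cre for any late activity.

Score antibody-stained sections against Cre-negative littermates processed alongside them. Cover the turbinates from front to back, because large blank areas separate clusters, and keep each animal's fractions separate by reporter. Positives record Cre history, so check for Cre in the epithelium itself.

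The reporter difference is qualitative, rests on one driver and is inconsistent across laboratories. Use your first litters to check it.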